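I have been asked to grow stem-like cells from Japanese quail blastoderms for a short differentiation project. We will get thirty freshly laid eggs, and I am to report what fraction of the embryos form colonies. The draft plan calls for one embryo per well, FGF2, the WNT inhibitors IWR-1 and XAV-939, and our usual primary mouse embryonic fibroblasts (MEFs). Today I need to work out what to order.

The feeder is the item I should question. With chicken blastoderm in this medium, primary MEFs let most cells differentiate, and only about a tenth of embryos form colonies, even with both inhibitors. The STO mouse fibroblast line supports colonies from most embryos. Why is unclear, and quail may behave differently, so STO is my starting choice and I will check it.

I will treat STO cells with 10 µg/mL mitomycin C for two hours, wash them and freeze aliquots. The day before dissection, I will thaw them into 24-well plates coated with 0.1% gelatin. Each dissociated area pellucida gets both inhibitors and 4 ng/mL FGF2, with daily feeding and transfer to fresh STO after two to three days. I will resist adding more FGF2, since that makes chicken cultures harder to passage.

First I need spare eggs to settle inhibitor doses and try both feeders, dividing embryos with colonies by embryos seeded for each. Otherwise I might blame quail for a feeder problem. I will schedule differentiation early, because I cannot count on more than several passages.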